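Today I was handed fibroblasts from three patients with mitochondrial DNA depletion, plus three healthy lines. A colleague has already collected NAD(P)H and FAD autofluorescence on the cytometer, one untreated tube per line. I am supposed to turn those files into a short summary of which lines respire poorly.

I can't simply flag low FAD/(NAD(P)H+FAD), as I would after acute inhibition. Activated mouse B cells with faulty mitochondrial DNA replication can keep near-resting NAD(P)H and score higher while respiring less. That evidence is mixed across labs, and fibroblasts could go either way.

I'll compare quiescent and growing cells from every line, held for 45–60 minutes with or without glucose, then read before and after approximately 10 µM oligomycin. Little NAD(P)H increase, where healthy lines respond, will make me suspect a defect even at a high ratio. I'll check by respirometry.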